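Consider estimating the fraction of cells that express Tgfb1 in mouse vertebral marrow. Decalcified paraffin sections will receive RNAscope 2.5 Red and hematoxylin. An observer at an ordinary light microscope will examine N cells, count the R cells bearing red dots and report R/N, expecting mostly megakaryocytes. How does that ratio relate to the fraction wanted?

Hybridization leaves red deposits in expressing cells. Of these cells, R are noticed in brightfield and H are overlooked, so the labeled fraction is (R + H)/N, and R/N falls short by H/N.

The deposits also fluoresce, and through a TRITC/Cy3 filter most marrow cells show signal, so H cannot be taken as zero.

Fluorescence includes background, however. Assuming that a matched, identically imaged dapB section represents that background, choose a cutoff passed by, say, under 1% of its cells. Identify the N cells in brightfield, count the F passing in fluorescence, and report F/N.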